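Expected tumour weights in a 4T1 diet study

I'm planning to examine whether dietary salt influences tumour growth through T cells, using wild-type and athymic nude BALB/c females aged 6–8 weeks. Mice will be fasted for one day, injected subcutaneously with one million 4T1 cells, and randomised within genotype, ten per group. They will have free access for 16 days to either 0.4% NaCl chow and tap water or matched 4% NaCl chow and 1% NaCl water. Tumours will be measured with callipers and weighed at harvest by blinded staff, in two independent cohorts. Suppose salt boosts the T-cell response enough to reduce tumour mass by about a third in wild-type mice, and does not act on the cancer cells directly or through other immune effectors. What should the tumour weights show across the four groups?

With salt in both chow and water, the detail to weigh is whether mice will eat less, since undernutrition can slow tumour growth. That would take a substantial, sustained energy deficit. Mice with free access generally tolerate this regimen for a couple of weeks, drinking more and excreting the salt while keeping close to normal weight. The chows are matched and all groups share the initial fast, so nutrition is unlikely to alter the pattern.

Tumours should therefore be lighter with salt only in the wild-type mice. Setting the wild-type, normal-diet mean at 1.0, the wild-type, high-salt mean should be about 0.67. The two nude groups should be about equal to each other, probably at or somewhat above 1.0, because they lack most mature T cells and the restraint these place on growth. Nude mice retain NK and myeloid cells, but on your assumption salt does not act through them.

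Test the diet-by-genotype interaction on log tumour weight, with cohort as a block. The expected high-salt to normal-diet ratios are about 0.67 in wild-type mice and 1.0 in nudes.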